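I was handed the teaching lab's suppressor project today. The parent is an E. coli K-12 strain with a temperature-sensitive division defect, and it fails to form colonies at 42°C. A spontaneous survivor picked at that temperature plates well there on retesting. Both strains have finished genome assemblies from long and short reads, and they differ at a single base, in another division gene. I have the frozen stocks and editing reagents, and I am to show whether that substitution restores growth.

My first thought is to put the substitution into the parent and plate at 42°C. Could that make a real suppressor look inactive? It could if the survivor had needed other variants to get over the survival threshold, as can happen after mutagenesis. The edit alone might then fall short, and I would have to step down by half degrees to where the parent just begins to survive.

But these finished genomes differ at one base. There are no helper variants to leave behind. My edited parent will have the same genotype as the survivor, which already grows at 42°C, so I have no reason to add a temperature series.

I will make independent edited lines and revert the base in the survivor. Then I will plate dilutions of those strains beside the parent and survivor at 42°C, dividing each count by its count at the usual permissive temperature. If the edits plate like the survivor and the reverted strain plates like the parent, I can call the substitution causal.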